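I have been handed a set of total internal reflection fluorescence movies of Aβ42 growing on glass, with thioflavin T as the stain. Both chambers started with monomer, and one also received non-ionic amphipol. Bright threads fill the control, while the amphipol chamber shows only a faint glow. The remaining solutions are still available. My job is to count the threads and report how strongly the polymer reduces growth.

These movies feel like direct observation, but I can count only threads that bind dye. Monomer in this polymer can produce plenty of fibrils with hardly any fluorescence, perhaps because a polymer coat keeps the dye out. Had we trapped oligomers already made in detergent, I would expect a similarly dark chamber with no fibrils. My counts could not tell those cases apart.

I therefore need images whose contrast is independent of the dye. I will repeat both incubations, wait for control fibrils, and sample both together for negative-stain electron microscopy. I will start at about 15 μM, allow one minute on glow-discharged carbon grids, and apply 0.75% uranyl formate. A polymer-only grid will help me recognize empty particles.

If several fields show abundant fibrils with amphipol, my counts are misleading. If they show none, suppression becomes plausible, though fibrils could remain on the glass and the soluble species still needs identifying. The evidence for hidden fibrils is too narrow to predict our outcome. Meanwhile, I will report only fewer fluorescent threads.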